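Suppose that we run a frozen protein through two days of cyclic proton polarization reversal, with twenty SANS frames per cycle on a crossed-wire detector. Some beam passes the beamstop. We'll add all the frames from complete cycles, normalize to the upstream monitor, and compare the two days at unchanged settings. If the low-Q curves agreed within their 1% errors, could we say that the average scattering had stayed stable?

Best answer: Cyclic framing with a bright leak is a combination to think about, because an instrument can vary in time with its own acquisition. On wire detectors, pixel responses can oscillate by about 7 × 10⁻⁴, probably owing to the readout, and a leak carries this along the wires into low Q. People chasing tiny changes between frames therefore have to subtract an identically cycled blank, and can't trust a beam spot for normalization.

Your detector may well oscillate too. However, that only matters when one part of the cycle is compared with another, and you are adding whole cycles. Departures from the cycle mean sum to zero, whatever their phase in each row.

So yes, you could report that the average scattering was stable to about 1% over that Q range. Sum the frames, normalize as planned, and plot the ratio of the two days with its counting errors. This comparison needs no cycled blank.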